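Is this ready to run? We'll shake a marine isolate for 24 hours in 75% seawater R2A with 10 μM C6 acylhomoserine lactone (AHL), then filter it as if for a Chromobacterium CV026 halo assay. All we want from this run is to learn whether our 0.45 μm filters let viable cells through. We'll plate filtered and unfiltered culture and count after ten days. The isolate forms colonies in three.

Best answer: Slow colonies might be overlooked, but ten days is ample for this strain. Your setup also resembles one in which the medium produces the result attributed to the cells. Seawater R2A alone can, for reasons still unclear, stop that dose of AHL from giving a purple halo. Anyone scoring degradation would get false positives, and should incubate pelleted cells in phosphate-buffered saline instead.

That error requires a conclusion drawn from a missing halo, though, and yours comes from colonies. The AHL response may well disappear in your tubes, but cells that pass the filter will grow on the plates regardless. Run it as written, and compare the two counts.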